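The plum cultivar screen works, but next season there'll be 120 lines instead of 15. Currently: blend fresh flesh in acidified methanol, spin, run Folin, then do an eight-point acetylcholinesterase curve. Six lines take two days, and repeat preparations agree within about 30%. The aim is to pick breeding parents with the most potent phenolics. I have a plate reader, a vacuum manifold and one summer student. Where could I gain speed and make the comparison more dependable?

I'd screen all 120 lines at two or three concentrations and save full curves for the best 15 to 20. With 30% variation between preparations, you can pick a leading group but can't rank close neighbours.

At harvest, just pool flesh from about ten equally ripe fruit per line and freeze it. Later, grind it frozen and extract in batches of 24, using about 1 g per 10 mL and two independent preparations per line. Uniform powder should reduce your scatter.

Use the manifold for C18 cleanup, ideally in 96-well format. Dilute to below 5% methanol, load, wash with acidified water and elute with methanol. This removes sugars and ascorbate that inflate Folin, and acids that disturb the enzyme assay. Check recovery of phenolics and activity on a few existing cultivars first.

Check those for protein too. Acidified methanol extracts of apple retain a protein fraction that can inhibit acetylcholinesterase, and if plum does the same, it could skew your ranking. Run extract equivalent to 20 to 35 mg of flesh on SDS-PAGE with Coomassie, before and after C18. If a band disappears, some lost activity may belong to protein. If it persists, try ultrafiltration, rechecking the gel and phenolic recovery.

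Run Folin in plates, then test inhibition at equal phenolic concentrations bracketing your typical IC50. Keep methanol matched and around 1% or less, randomise lines, and put colour blanks, galantamine and a pooled plum extract on every plate. Have the student confirm that this separates the best and worst of your original 15.

Before choosing parents, retest finalists from a second picking, with and without 0.1% BSA. Tannins bind enzymes nonspecifically, so you could otherwise end up breeding mainly for astringency.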